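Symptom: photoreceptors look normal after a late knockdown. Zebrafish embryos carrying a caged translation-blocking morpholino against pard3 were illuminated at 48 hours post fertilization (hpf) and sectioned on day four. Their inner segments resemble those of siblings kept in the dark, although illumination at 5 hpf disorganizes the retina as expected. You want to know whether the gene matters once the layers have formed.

Calling the gene dispensable would confuse blocked translation with absent protein. Pard3 made before illumination keeps working, and depletion can take nearly a day. Even ten hours of lead may be too little.

Repeat with illumination at about 30 hpf, 22 hours before photoreceptors start differentiating at 52 hpf. Remaining protein will probably support layering, but confirm this in your sections. The exact delay is poorly established, so try neighboring times as well, and stain for Pard3 at 52 hpf before accepting any negative result.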